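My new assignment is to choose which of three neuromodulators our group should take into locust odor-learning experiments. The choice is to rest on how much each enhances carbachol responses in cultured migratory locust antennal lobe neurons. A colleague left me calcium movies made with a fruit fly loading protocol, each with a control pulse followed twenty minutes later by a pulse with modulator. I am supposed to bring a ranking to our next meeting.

First I must establish that the dye still reports calcium when the second pulse arrives. I will give 5 µM calcimycin to separate dishes at each pulse time. An ionophore skips the receptors, so weak responses implicate the indicator, and a late decline suggests it is disappearing.

These cells rapidly sequester and eject several common AM dyes. Because the modulator always comes second, real enhancement could look like nothing, or even inhibition. Detrending would not fix that. The evidence is only qualitative, so I will test the fly dye beside my first choice, Cal-520 AM. That means washing for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then loading at 8 µM in that medium for 90 minutes at 30 °C.

If the old dye fails, I will record afresh, include unmodulated repeat pulses and end with calcimycin. I will rank by the change in 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values over about 110% could be damage or true potentiation, so I will inspect them before excluding any.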